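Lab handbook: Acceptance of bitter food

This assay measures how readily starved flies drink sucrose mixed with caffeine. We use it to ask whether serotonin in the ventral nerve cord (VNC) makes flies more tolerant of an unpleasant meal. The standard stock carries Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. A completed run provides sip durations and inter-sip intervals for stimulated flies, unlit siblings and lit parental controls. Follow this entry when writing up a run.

Sip records reflect every neuron the light activates, and in this stock that can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells.

1. Stain several brains from the assay genotype for mVenus and serotonin. A separate reporter may not reproduce the channel's expression.

2. Count labeled SEL and PLP cells in each brain, because a mostly dark brain is easily mistaken for an empty one. The SEL cells sit where sugar-responsive neurons are found, and our mixture contains sugar.

3. Compare durations and intervals with controls separately, since they can change independently. A difference demonstrates an effect of activation without locating it.

4. Describe the stimulated population as "VNC plus a few SEL and PLP neurons" unless imaging excludes those cells. This step matters most, because writing "VNC-specific" could credit the cord with a brain effect.

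5. Before naming one site, test a selective SEL driver or rerun with brain expression demonstrably eliminated. A VNC claim requires the effect to survive the latter. SEL's identity is inferred only from location, and its role in this assay is unproven.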